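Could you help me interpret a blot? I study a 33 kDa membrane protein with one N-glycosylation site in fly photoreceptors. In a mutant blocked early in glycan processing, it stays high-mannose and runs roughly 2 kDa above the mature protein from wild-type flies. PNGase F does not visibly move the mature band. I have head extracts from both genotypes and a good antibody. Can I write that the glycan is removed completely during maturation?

Not yet, because a tiny glycan might resist PNGase F or give a shift that your gel misses. First find out whether you can see a single sugar.

Denature the mutant extract in 1% SDS at room temperature and divide it into untreated, Endo H and PNGase F portions. Add nonionic detergent before PNGase F, and digest completely. Endo H leaves one GlcNAc, while PNGase F leaves none. Although that sugar weighs only 0.2 kDa, it can visibly slow a membrane protein of this size, since SDS binding and shape also affect migration.

Load untreated, Endo H, PNGase F and wild-type samples in that order, aiming for thin, equally intense bands. If the Endo H product reproducibly sits above the PNGase F product, compare your mature band with both. Alignment with the lower one supports complete removal, while a slightly higher position suggests remaining sugar.

Evidence for this resolution is limited, so your digests may coincide. In that case the blot cannot decide, and you need mass spectrometry.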